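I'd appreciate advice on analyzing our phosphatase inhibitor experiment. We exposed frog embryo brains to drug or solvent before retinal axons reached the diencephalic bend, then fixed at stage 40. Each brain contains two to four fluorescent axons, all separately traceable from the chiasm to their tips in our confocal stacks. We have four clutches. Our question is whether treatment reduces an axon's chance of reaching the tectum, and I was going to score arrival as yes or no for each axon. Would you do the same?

Yes, I would. Arrival scores mislead when a whole tract is labeled together, because a few successful axons earn the brain a yes even if many others have stopped at the bend. That situation calls for comparing the tract's width beyond the bend with its width at the bend. In your stacks every labeled axon has a visible ending and its own score, so one that stops is counted as a no. Widths would be unreliable with so few axons anyway.

1. Define the tectal border from anatomy in controls, and hide the treatment labels.
2. Score every traced axon, keeping short and misrouted ones in the denominator.
3. Compare arrival using logistic regression with treatment and clutch as predictors and a random effect for brain, since axons in one embryo are not independent.
4. Report each group's arrival proportion and the treatment effect with a confidence interval.

Note where the remaining axons end as you go, and state your conclusion as arrival by stage 40, since slower axons might get there later.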